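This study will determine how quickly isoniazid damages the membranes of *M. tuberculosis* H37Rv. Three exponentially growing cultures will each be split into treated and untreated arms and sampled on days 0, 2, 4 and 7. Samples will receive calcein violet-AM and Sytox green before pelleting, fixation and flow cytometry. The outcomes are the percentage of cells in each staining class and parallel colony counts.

The anticipated baseline is 90–95% calcein-only and 0–5% Sytox-only, to be verified locally because it comes from one laboratory. No allowance will be made for loading or fixation, as neither causes substantial loss. Unstained cells will define calcein positivity. The live gate's Sytox edge will enclose the dual-stained, untreated live cluster, since unstained quadrants can cut through it. A baseline near 60–70% will trigger review of gates and culture age. Treated samples will be compared with same-day controls, because ageing alone makes cells double-positive. Conclusions about killing will rest on colony counts.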